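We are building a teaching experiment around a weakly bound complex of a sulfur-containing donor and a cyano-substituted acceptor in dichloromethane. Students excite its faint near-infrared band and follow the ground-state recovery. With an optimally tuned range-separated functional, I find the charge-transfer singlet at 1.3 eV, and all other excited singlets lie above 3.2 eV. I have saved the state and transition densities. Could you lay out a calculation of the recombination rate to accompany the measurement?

Ordinary two-state fragment charge difference should serve you well.

The case that needs more is a charge-transfer state lying among local excitations, within a few tenths of an electronvolt. There, mixing can distort the transition charge even for a fairly pure state, and the gap to the ground state scales up the distortion. Recombination couplings may then be tens to a hundred times too large, although separation couplings change only a few-fold, and all the states must be treated together. In your complex, at least 1.9 eV separates the charge-transfer state from any other excited singlet. It has no close neighbor to mix with, so proceed as usual.

1. Define the donor molecule as one fragment and the acceptor as the other.
2. From your densities, calculate the donor-minus-acceptor charge differences for the ground state (Δq₁₁), the charge-transfer state (Δq₂₂) and the transition between them (Δq₁₂).
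3. Evaluate |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], using the 1.3 eV vertical gap from the same calculation for ΔE.
4. Relax both states and find the driving force with state-specific solvation in dichloromethane. A linear-response solvent model can understabilize the separated charges.
5. Estimate the solvent and internal reorganization energies, and choose a representative high-frequency vibration.
6. Calculate the Marcus–Levich–Jortner rate, confirming that the coupling is weak and the states are localized. Because students excite the charge-transfer band directly, you need no separate charge-separation step.

Spend most of your effort on steps 4 and 5. In the inverted region, modest errors in those energies change the rate considerably.

Reports on the accuracy of pairwise couplings do not all agree, so have the class compare the prediction with their recovery time. If the two differ badly, revisit the energies first.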